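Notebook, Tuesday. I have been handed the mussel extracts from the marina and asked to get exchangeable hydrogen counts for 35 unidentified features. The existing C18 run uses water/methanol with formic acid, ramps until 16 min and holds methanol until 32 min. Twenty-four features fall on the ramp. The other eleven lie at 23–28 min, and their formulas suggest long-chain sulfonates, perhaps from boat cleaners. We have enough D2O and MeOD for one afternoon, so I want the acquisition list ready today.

My first thought is to copy the retention times across. That should do for the 24 on the ramp, starting at ±0.4 min. But the other eleven look like molecules with a polar head and a long apolar tail, and they elute in the hold. Such surfactants can come off up to about 10 min sooner in D2O/MeOD, as a cluster of sharper peaks near the end of the ramp. I could spend the afternoon fragmenting background after they have gone.

So all eleven get windows from 14 min, two minutes before the ramp ends, to past their normal times. I will look at 16–19 min first. I won't just slide the windows forward, because some may stay where they are. The matching script needs the same limits.

Next come the masses. For each candidate with n hydrogens on O, N or S, I add (n−1) × 1.00628 for [M−D]⁻ and (n+1) × 1.00628 for [M+D]⁺. A plain sulfonic acid therefore shows no shift in negative mode. I will isolate about 1 m/z and watch for carbon-13, just 0.0029 Da under one deuterium shift. Everything goes on an inclusion list, since I expect roughly half the signal on average and could lose weak anions, even if the sharpened peaks stand taller.

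How sure am I of the movement? The evidence is from a single laboratory and column type, and I can't assume it carries over to mussel extract. Arguing from pKa could even give me the wrong direction. I will run standards, with late surfactants included, in both eluents, plot the times against each other, and only then tighten ramp and hold windows separately.

To accept a pair, I want accurate mass, corresponding fragments and homologues shifting consistently. Extra deuterium in a fragment may come from the collision cell. If anything seems absent, I search the earlier full scans before lengthening the run.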